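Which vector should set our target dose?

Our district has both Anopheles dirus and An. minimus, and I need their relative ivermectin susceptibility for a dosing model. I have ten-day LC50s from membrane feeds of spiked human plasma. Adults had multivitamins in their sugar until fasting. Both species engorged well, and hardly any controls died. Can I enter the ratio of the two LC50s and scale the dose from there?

Ivermectin in plasma is less lethal to An. dirus than the same concentration in whole blood, yet more lethal to An. minimus. Your dirus LC50 is therefore probably too high and your minimus LC50 too low. Dividing one by the other compounds the errors. Your controls contained no drug, so they couldn't warn you.

The diet may stretch that ratio further. Vitamins continued until fasting can raise the dirus LC50 by roughly two thirds, with no known matching shift in minimus.

Repeat both curves in fresh whole blood. Supply 5% multivitamin syrup plus 5% sucrose for just the first 48 hours of adult life, followed by 10% sucrose. Allow only water for 16–20 hours, feed at 5–7 days old, and return engorged females to sucrose for ten days. Estimate baseline mortality alongside each LC50, then give the model each species' own curve.

The short vitamin course seems to help survival while avoiding most of the inflation. Support comes from only one colony per species, so verify both points against cohort mates given sucrose alone.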